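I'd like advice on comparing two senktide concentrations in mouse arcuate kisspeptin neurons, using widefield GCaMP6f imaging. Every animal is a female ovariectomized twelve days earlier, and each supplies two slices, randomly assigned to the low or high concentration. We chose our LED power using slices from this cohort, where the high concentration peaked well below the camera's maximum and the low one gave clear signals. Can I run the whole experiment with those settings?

The usual approach is to use one setting throughout, which can fail when it is chosen on intact tissue and then applied after gonadectomy. These neurons can become severalfold brighter at rest without evidently more indicator or more events, leaving stimulated peaks clipped. Your slices, however, all share one hormonal state, and you set the power on that same tissue with your strongest stimulus. Go ahead with fixed illumination, exposure and gain. Calculate (F − F0)/F0 from each cell's resting fluorescence, F0, and compare concentrations with slices paired by mouse.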